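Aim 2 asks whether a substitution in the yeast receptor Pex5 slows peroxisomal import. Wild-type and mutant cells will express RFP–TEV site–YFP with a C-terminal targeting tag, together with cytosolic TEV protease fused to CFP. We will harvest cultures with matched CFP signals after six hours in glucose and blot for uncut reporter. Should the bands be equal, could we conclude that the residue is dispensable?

Review: Unequal protease expression is the obvious objection, but matching CFP answers it. My concern is that arrival is assumed to end the reaction. Where proteins cross a membrane with their partners attached, an enzyme may accompany its substrate and erase the evidence of arrival.

Here the protease probably enters peroxisomes on the reporter. Imported molecules would still be cut, so equal bands could conceal a severalfold defect, and an important residue would be dismissed.

The applicants should instead image RFP, which remains on whichever side of the membrane it was released. They should locate peroxisomes by YFP and measure B, the background-subtracted ratio of peroxisomal to cytosolic RFP brightness. Because the mutation could alter peroxisome abundance, each strain needs its own volume fraction v, from mean peroxisome volume times number per unit cell volume. The claim should rest on the imported fractions, calculated as Bv/(Bv + 1 − v).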